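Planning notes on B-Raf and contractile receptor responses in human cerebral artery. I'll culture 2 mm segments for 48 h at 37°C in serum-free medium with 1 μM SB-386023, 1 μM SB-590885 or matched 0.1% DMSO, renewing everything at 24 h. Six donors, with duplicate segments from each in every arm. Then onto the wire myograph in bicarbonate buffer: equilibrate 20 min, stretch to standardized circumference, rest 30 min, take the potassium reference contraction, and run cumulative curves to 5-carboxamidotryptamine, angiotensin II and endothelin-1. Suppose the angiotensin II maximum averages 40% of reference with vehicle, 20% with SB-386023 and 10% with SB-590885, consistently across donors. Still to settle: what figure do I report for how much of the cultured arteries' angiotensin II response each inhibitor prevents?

I'm comparing ratios, so I first need to know whether the potassium reference means the same thing in each arm. It is taken after culture, and two days of inhibitor could have weakened the muscle. But losing viable muscle should reduce potassium and angiotensin contractions roughly together, which largely cancels within each segment. For the denominator alone to produce these results, the inhibitors would have to double and quadruple potassium force, which is implausible. A selective weakening of the potassium response would make me understate the inhibition. I'll have the raw forces to see any such shift, and the other two agonists will show how general the loss is.

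I also wonder about inhibitor remaining in the tissue, since the vehicle segments have none. There are at least 50 minutes in drug-free buffer, followed by the potassium challenge and its washes. These inhibitors are reversible, and acute angiotensin contraction runs mainly through calcium and Rho kinase. A residue seems unlikely to remove half to three quarters of the response. Donor, DMSO, culture time and stretch are otherwise matched.

Finally, do I need fresh arteries as a baseline? I would if I were claiming a fraction of the change caused by culture. My question concerns the response of cultured arteries, though, so cultured vehicle segments are the right comparison.

I'll report that SB-386023 prevents about 50% of the potassium-normalised maximum angiotensin II response, from (40 − 20)/40, and SB-590885 about 75%, from (40 − 10)/40. Those are falls of 20 and 30 percentage points of reference. I'll average the duplicates, derive intervals from the six paired donors, and give the absolute potassium forces alongside.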